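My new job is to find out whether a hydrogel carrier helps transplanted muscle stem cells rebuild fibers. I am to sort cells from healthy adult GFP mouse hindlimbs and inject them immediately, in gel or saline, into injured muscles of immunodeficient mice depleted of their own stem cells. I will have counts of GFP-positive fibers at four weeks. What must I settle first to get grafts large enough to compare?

Graft size depends partly on how I isolate the donor cells. Dissociation activates their p38 and JNK, and an ordinary preparation gives fewer cells that engraft less well than those isolated with SB202190 plus SP600125. That benefit is established in hosts like mine. Other targets may contribute, so I can't assume different inhibitors would serve.

I'll keep 10 µM SB202190 and 2.5 µM SP600125 present through digestion, red cell lysis, staining and sorting, with a tenth of each at harvest and in washes. Then I'll divide that one protected pool between gel and saline.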